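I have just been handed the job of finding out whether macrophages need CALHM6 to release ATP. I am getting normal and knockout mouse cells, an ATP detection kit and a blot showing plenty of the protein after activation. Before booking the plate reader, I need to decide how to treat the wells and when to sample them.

CALHM6 is mostly intracellular until recruited, so my blot says little about surface channels. That is probably why briefly stripping calcium, which works for CALHM1, would show me nothing here.

I need to catch slow release during stimulation. I will leave the calcium in the medium and give resting cells 100 ng/ml LPS with 50 µg/ml poly(I:C) for three hours at 37°C, without washing. ATP would degrade meanwhile, so 1 mM ARL 67156 goes in from the start, including in unstimulated wells. My answer is the wild-type gain over baseline minus the knockout gain.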